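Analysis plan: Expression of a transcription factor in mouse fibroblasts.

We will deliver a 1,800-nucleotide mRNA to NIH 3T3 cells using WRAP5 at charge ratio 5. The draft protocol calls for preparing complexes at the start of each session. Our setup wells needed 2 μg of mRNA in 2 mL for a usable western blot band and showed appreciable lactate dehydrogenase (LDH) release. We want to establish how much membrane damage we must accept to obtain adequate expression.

Every complex in the draft protocol is used on the day it is mixed, so the design would describe the toxicity of fresh particles only. Composition and dose do not fully determine damage. After a month or more in the refrigerator, the same formulation can be much gentler while remaining active, possibly because less peptide is left free. Since we cannot reduce the dose, time since mixing will be our main factor.

**Preparation.** Peptide in nanomoles will equal 3 × micrograms of mRNA × charge ratio ÷ charges per peptide. With five charges on WRAP5, a 20 μg batch requires 60 nmol. We will dilute the two components to equal volumes in 5% glucose, add the mRNA to the peptide, let the mixture stand for 30 minutes and sonicate it for five. The assembled batch will spend 30 days at 4 °C. Reserved peptide and frozen mRNA will supply a matching batch on transfection day.

**Quality check.** Dynamic light scattering should show diameters of 50–90 nm and polydispersity no higher than about 0.4. Heterogeneous samples will be sonicated for five minutes and remeasured.

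**Measurement.** Each plate will hold aged, fresh, untreated and fully lysed conditions. Uptake will run for four hours without serum, because serum at this stage almost eliminates expression. We will then add serum to 10% and sample at 24 hours. Both ages will share a blot, as separately normalized blots cannot establish equal potency.

**Decision.** We will compute percent toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated). We will adopt aged particles if they score lower, preferably well under 20%, with sufficient expression. Loss of both toxicity and expression will be treated as suspected loss of material.

**Limits.** Support for aging is thin and concerns HeLa cells with a shorter transcript. We will assume no particular effect size in fibroblasts and will repeat the comparison with independent batches.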